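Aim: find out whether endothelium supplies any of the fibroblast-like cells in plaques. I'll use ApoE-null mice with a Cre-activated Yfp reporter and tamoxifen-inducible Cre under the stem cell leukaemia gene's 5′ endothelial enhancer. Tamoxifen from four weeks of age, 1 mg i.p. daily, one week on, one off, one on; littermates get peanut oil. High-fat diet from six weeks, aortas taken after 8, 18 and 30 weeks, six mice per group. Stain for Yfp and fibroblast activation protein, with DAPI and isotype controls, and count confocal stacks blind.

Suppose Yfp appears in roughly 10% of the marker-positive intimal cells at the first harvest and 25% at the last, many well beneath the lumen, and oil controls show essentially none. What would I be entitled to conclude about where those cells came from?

My first question is whether blood cells could carry the label, since the stem cell leukaemia gene is active in haematopoiesis and oil controls cannot reveal tamoxifen-dependent labelling of the wrong cells. But this 5′ enhancer driver is largely endothelial when induced after birth. Its substantial labelling of blood stem cells belongs to embryonic induction, weeks before these injections.

How much leakage would I need? Even if half the Fap-positive cells were leukocytes, a generous assumption, half of those would need Yfp to explain 25%. An illustrative 1% labelling of blood cells would contribute only about half a percentage point. Blood flow cytometry or CD45 staining could document this, but I don't expect it to change the interpretation.

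I also wonder whether labelling continues while plaques form. Dosing ends at about seven weeks of age, one week into the diet, and residual tamoxifen fades over days to a few weeks. Lesions then should be small, with few fibroblast-like cells to label directly. The harvests come roughly 7, 17 and 29 weeks after dosing, and the negative oil controls argue against continuing spontaneous recombination.

I would conclude that cells that were endothelial in the young mouse give rise to some Fap-positive, fibroblast-like intimal cells, about 10% early and 25% late, consistent with endothelial-to-mesenchymal transition. Incomplete recombination could make those underestimates. The result doesn't establish full fibroblast function, identify which endothelial bed supplied them, or distinguish continued conversion from expansion of earlier descendants.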